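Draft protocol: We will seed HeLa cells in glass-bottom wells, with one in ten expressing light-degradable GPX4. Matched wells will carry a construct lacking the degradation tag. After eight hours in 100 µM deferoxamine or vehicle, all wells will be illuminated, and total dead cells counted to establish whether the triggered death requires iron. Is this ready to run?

Comments: Light damage is the obvious concern, but the nondegradable construct will reveal it. Less secure is the assumption that a reagent in the medium reaches an enclosed target. Sheltered targets appear unresponsive. In bacterial protein purification, a wall-digesting enzyme given only to intact cells can leave wall-bound contaminants, probably because some wall stays inaccessible.

Deferoxamine crosses membranes poorly, and triggered cells probably die using internal iron. It can leave them unprotected, even after eight hours, while stopping death from spreading to neighbors. Your total count would then misreport blocked spread as partial rescue. Findings vary between laboratories, so test this with these changes:

1. Keep deferoxamine, and add wells with membrane-permeable 2,2′-bipyridyl at 100 µM, using 0.1% DMSO as their control.
2. Start bipyridyl 30–60 minutes before illumination and leave it in. Check its toxicity in unlit wells.
3. Identify expressing cells beforehand, since their fluorescent tag is degraded too.
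4. Score neighbors separately, and judge iron dependence by whether bipyridyl rescues the triggered cells.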